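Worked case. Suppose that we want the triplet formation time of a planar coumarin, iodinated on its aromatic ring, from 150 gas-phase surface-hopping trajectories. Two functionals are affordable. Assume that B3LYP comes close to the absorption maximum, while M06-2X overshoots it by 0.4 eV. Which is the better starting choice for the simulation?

The evidence offered concerns one bright state, but the prediction involves its coupling to dark ones. Accuracy for one sort of excitation does not transfer to another, because the approximations affect them differently.

In iodinated BODIPY, the low ππ* states hardly couple to each other. Their strong spin–orbit partners are high charge-transfer excitations from iodine lone pairs, which B3LYP sets over 1 eV too low, inflating the mixing. Our coumarin also has iodine on a flat π system, so we should suspect that B3LYP would overstate this route. Its carbonyl adds other states, and only a calculation can settle the matter.

Start with M06-2X, subject to a check. Compute about ten singlets and ten triplets with ADC(2), adding more until the iodine nπ* and C–I σ* states emerge. Compare both functionals with this reference by orbital character. Keep one only if it places those states reasonably, forgive it a high absorption energy, and include the strongly coupled upper states in the dynamics.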